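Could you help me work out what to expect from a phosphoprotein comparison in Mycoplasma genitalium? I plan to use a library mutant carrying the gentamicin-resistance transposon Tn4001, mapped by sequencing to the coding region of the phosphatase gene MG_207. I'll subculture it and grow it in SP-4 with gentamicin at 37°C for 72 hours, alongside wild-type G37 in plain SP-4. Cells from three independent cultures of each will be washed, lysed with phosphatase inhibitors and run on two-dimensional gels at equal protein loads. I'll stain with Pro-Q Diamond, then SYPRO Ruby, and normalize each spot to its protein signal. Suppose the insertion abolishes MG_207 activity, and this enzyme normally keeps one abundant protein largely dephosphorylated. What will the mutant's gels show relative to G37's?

Let's imagine we get the wrong answer although the mapping, loading and replicates all look fine. What could we have missed?

One candidate is a second Tn4001 insertion acquired during subculture, which sequencing the known junction wouldn't reveal. The transposon can move, but a new insertion would have to take over much of the culture and also disable this protein's expression or its kinase. That is unlikely over a few passages. Gentamicin is another hidden difference between our strains, but in resistant cells it is much likelier to nudge minor spots than to cancel a large change in an abundant substrate.

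Then we come to the arithmetic. Phosphate lowers a protein's isoelectric point, so the phosphorylated form usually runs as its own spot. Its Pro-Q/SYPRO ratio could stay similar even as both signals rise. We avoid overlooking that by summing each signal across the protein's charge forms before dividing.

So we should expect a clearly stronger Pro-Q Diamond spot, or short train of spots, in the mutant, where G37 shows little or none. SYPRO Ruby should show protein moving from the parent spot to that more acidic position at nearly the same mass. Phosphate signal per total amount of that protein will rise, while most other spots stay similar.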